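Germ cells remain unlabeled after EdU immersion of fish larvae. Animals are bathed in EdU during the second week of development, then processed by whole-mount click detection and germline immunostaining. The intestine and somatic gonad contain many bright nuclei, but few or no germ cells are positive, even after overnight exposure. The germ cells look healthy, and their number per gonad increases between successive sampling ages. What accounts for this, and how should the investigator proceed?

The rising counts indicate that the germ cells are dividing, so my best bet is that EdU is underreporting them. In zebrafish at about 8 to 13 days, a bath can leave multiplying germ cells entirely unlabeled. Bright somatic nuclei in the same gonad show that delivery and click chemistry work, but do not validate a negative in germ cells. This failure does not occur in every lab and may not apply to other species, so check it against the alternatives.

1. The germ cells take up or phosphorylate little EdU. This is the suspected mechanism, though unproven. Labeling depends on nucleoside transport and thymidine salvage, which vary among cell types, and weak signal is easily missed in large nuclei. Measure division with an endogenous marker instead.

2. They divide slowly or in bursts that the bath misses. Compare the labeling with the growth in counts: a population doubling steadily each week should show roughly 10% or more labeled cells overnight, whereas slower growth could leave small gonads blank by chance. Staggered 24-hour baths across the week should catch a burst.

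3. Prolonged EdU exposure is stalling them, which healthy morphology does not exclude. If treated fish have fewer mitoses than untreated siblings, lower the dose and shorten the pulse.

First, reimage the existing samples with exposure set for germ cell nuclei, letting the gut saturate and using a no-EdU control for background. Then stain treated and untreated siblings, about ten each, for phospho-histone H3 (Ser10), the germline marker and DAPI. Use tyramide amplification for pH3, titrated against a no-primary control. Choose an age when counts are climbing, match stages closely and score whole gonads. Count germ cells with signal throughout the nucleus, since scoring only metaphase and anaphase figures misses prophase. Positives can then be plentiful, but may include G2 cells, so treat the percentage as a relative index. Add PCNA on a few sections after citrate retrieval, looking for the punctate S-phase pattern.

Plenty of germ cells with PCNA foci and pH3 but no EdU points to poor incorporation. Scarcity of all three in both groups points to slow or episodic cycling. If incorporation is the problem, one trial at a higher dose or with BrdU is reasonable in wild-type germ cells known to be multiplying, although BrdU relies on the same salvage pathway. Otherwise, use germ cell counts every two days and the pH3 index as the readout, and do not interpret the EdU-negative cells as quiescent.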